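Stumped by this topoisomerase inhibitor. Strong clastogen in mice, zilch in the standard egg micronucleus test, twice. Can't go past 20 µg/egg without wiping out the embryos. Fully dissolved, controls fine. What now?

My best bet is that it kills day 8 embryos at doses too low to induce micronuclei. Give a single dose on day 9, when embryos can tolerate more, still sampling on day 11. The gain varies and isn't guaranteed, so repeat range-finding from 5 µg to beyond 200 µg, solubility permitting. Then test at least three doses, with matched controls, up to the highest leaving at least 40% alive.

A brief burst of damaged cells could also be lost or diluted, so consider a parallel day 10 arm. Don't split the dose across days 8 to 10, since a higher total needn't improve detection. Fewer polychromatic cells on your existing slides would suggest arrested erythropoiesis and favour lower doses, but that measure is insensitive, so normal counts say little about exposure.

If it stays negative, measure the compound and any active metabolite in blood by LC-MS to check uptake and activation. An egg negative at such a restricted dose shouldn't overrule the mouse result.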